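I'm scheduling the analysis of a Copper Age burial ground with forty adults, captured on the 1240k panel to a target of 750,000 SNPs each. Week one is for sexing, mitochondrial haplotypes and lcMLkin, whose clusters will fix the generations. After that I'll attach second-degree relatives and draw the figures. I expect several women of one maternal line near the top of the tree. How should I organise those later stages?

Those stages all inherit an early either-or decision made from one number. An error at such a point spreads, because later pieces get arranged to suit it, and the number itself gives no sign of being wrong.

Yours is k0, the proportion of the genome where a pair shares no allele by descent. If it is overestimated for a mother and daughter near the top, they become sisters, and you may then enter the mother's grandchildren as her nieces and nephews. Both are second-degree relationships, so you could get a long way before noticing.

Put a confirmation stage straight after week one. For reasons not yet known, a parent and child can join a tidy sibling cluster despite having over 500,000 SNPs each. Start GLIMPSE on each individual separately, followed by ancIBD. In segments longer than 12 cM, look for almost complete sharing in parents and children, and a more fragmented three quarters in siblings.

While that runs, plot mismatch rates along the chromosomes, which needs no imputation. Begin at 1 Mb and smooth until you can tell a steady trace at three quarters of the unrelated rate from the siblings' three levels. Fix generations only where the methods concur, and use other relatives to decide who is the parent, since adult ages at death won't tell you. Then attach the remaining kin, test the tree against everyone's sharing, and draw the figures last.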